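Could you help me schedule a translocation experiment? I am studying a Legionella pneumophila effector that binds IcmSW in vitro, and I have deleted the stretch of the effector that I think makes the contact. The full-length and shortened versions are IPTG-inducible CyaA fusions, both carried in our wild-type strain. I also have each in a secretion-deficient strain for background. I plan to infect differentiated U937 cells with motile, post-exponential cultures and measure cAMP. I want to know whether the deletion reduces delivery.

Bacteria lacking IcmS degrade the coupling protein DotL as they reach stationary phase, which lowers export even of adaptor-independent effectors. That is why comparisons with a ΔicmS strain need a late exponential harvest. Both of your test fusions are in wild-type bacteria, however, so IcmS is present and that loss does not arise. Your usual schedule is appropriate.

Grow and induce the cultures in parallel, and harvest them at the same motile, post-exponential stage. Check by immunoblot that both fusions are intact and similarly abundant, since a deletion can destabilize a protein. Wash the bacteria, spin equal numbers onto the U937 cells and measure cAMP after an hour.

Subtract each construct's secretion-deficient background, then divide the shortened fusion's value by the full-length value. Repeat with independently grown cultures. A ratio consistently below one, with comparable expression, supports a role for that stretch in delivery. A binding assay with the shortened protein will tell you whether it has also lost contact with IcmSW.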